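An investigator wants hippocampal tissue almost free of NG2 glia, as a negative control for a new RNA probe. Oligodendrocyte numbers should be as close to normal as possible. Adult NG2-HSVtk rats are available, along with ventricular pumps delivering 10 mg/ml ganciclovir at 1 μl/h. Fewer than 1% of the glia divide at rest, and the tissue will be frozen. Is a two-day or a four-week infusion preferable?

The case for waiting rests on the idea that each cell must reach its turn to divide at the ordinary pace. That assumption is unsafe whenever a population replaces its losses. Deaths bring the survivors' turns forward, so a sustained treatment aimed at division can work through the whole population quickly.

Among NG2 glia, each vacancy prompts neighbours to divide, which probably exposes them to the ganciclovir still being infused. Scheduling from the resting rate would therefore greatly overestimate the time required. The extra weeks might remove hardly any more cells, while cutting off the supply of new oligodendrocytes and making the tissue a poorer control.

Choose two days. The pump supplies 240 μg daily, enough to remove roughly 85% of hippocampal NG2 glia by the first day and more than 99% by the second. Collect the infused side at 48 hours, with the pump still running. Even this tissue can have inflammation and substantial neuronal loss, so a vanished probe signal will not by itself prove specificity.

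Such rapid clearance has not been a uniform finding across labs. Before using the block, count NG2/Olig2 double-positive cells in adjacent sections, looking for under 1% of the vehicle density. Also check that Olig2-positive, NG2-negative cells have not increased, which would suggest that cells had merely lost their marker.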